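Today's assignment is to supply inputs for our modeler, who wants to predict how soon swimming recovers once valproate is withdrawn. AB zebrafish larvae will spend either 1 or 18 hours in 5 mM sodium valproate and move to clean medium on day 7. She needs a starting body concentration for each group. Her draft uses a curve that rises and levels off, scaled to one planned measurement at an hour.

I should measure body levels and swimming at the end of both soaks. With this bath, AB larvae of this age contain only a few percent of the outside concentration after an hour, and roughly a third as much after eighteen. Her curve cannot fall, so it would start the overnight group too high and distort the predicted recovery. Since the pattern isn't the same in every lab, our own washed, age-matched larvae must supply the numbers. I'll send her two measured starting values to replace the curve.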